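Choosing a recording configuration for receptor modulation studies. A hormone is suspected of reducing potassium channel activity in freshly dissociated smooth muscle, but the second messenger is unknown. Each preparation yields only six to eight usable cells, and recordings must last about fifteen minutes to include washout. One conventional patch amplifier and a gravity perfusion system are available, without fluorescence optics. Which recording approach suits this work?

Use perforated-patch whole-cell recording. It preserves the unknown messenger, usually lasts well beyond fifteen minutes, and averages over all the channels, so each scarce cell provides its own control and washout.

1. Fill the tip of a 2 to 4 MΩ pipette with antibiotic-free potassium solution, then backfill with 200 to 240 µg/mL amphotericin B. Keep this dark and remake it every two hours.
2. Allow 10 to 20 minutes for access resistance to settle below about 25 MΩ. Recheck it throughout, because rising resistance mimics inhibition.
3. Hold at -70 mV and step to +20 or +40 mV for 300 ms every 15 seconds.
4. Record three minutes of baseline, five of hormone and seven of washout at 1 to 2 mL/min. Use a fresh dish for each cell to avoid desensitization, and include vehicle controls across at least three animals.

Cell-attached recording is the best alternative if perforation is unreliable or you need to identify the channel. Use a high-potassium bath to fix the membrane potential. A response to bath-applied hormone then suggests a diffusible messenger, although variability between patches will cost more cells.

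Save conventional whole-cell recording for introducing pathway inhibitors through the pipette, and inside-out patches for applying candidate messengers directly. Both lose cytosolic components, so an early negative result would tell you little.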